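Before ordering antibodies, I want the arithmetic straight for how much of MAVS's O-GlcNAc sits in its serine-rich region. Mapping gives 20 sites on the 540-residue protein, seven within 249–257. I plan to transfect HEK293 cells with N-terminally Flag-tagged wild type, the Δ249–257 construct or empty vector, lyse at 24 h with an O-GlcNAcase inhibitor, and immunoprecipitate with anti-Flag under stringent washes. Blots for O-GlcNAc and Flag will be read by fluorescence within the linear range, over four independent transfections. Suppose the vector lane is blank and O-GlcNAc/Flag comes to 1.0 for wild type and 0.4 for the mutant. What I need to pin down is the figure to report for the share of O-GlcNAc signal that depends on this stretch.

The Flag signal measures how much MAVS was recovered, so O-GlcNAc/Flag gives sugar signal per unit of protein. Both constructs carry the same tag far from the deletion, stringent washes limit contributions from binding partners, and the blank vector lane shows negligible background. With linear detection, the ratios can be compared directly.

The share lost is (1.0 − 0.4)/1.0 = 0.6. Counting sites would give 7/20, or 35%, but sites differ in occupancy and antibody recognition, so the numbers need not agree.

Could removing nine residues alter folding or spacing? That would matter for attributing a signalling defect to the missing sugars, but I am not measuring signalling. Any knock-on change in modification elsewhere on MAVS still counts as dependence on this stretch, so the figure stands.

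I will report that **about 60% of the MAVS O-GlcNAc signal depends on residues 249–257**, with 40% retained in the mutant, giving the mean and spread across the four transfections.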